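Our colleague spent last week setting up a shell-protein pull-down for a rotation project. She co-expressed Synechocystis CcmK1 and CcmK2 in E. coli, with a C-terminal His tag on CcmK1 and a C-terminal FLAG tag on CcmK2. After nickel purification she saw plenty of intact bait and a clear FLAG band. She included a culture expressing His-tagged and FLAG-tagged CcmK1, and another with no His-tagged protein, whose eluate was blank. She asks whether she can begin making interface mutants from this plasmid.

Yes, she can use this plasmid as the parent. Tag placement becomes a concern when it damages the bait or suppresses the partner signal. That happens with Synechocystis CcmK3 and CcmK4, where C-terminally tagged CcmK4 appears to be cleaved and tags at matching ends underreport association. It also needs checking in pairs that nobody has tested.

Her proteins are CcmK1 and CcmK2, for which two C-terminal tags work. Her intact bait and clear partner band agree with that, and the blank eluate without bait argues against CcmK2 simply sticking to the resin. Rebuilding the plasmid with other tag positions would cost time without solving any problem.

She should introduce the mutations and grow each mutant alongside wild type and her CcmK1 positive control. After purifying them identically, she should compare each FLAG band with the amount of bait in the same eluate. A mutant that abolishes bait recovery should be recorded as uninterpretable. Her conclusions will concern association in E. coli, since co-purification does not show that these complexes enter native shells.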